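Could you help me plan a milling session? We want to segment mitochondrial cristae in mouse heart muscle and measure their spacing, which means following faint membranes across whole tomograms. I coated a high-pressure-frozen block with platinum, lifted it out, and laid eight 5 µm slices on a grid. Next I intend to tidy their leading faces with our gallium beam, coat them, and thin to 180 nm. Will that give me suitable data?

Newly cut slices have unprotected tops, however well you coated the block. Even gentle polishing through those tops probably grooves the faces, leaving patchy coatings and thickness stripes that confuse membrane segmentation.

Add one step at the start: deposit organometallic platinum on the tops for roughly 20 seconds. Next, polish the leading faces through this layer, for which 1 nA suffices. Then coat those faces for roughly 60 seconds and thin. Not every lab sees a benefit, so confirm a continuous platinum edge and little striping by cryo-TEM before measuring cristae.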